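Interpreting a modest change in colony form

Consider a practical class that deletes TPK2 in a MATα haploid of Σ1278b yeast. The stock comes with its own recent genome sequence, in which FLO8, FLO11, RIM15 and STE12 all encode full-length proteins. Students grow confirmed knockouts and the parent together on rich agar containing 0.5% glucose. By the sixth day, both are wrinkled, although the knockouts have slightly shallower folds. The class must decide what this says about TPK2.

The direct reading is appropriate: losing TPK2 slightly reduces colony structure in this strain under these conditions.

Such a reading fails when an unnoticed parental mutation magnifies the deletion's effect. For example, MLY40α differs from its partner MLY41a by a premature stop in RIM15, caused by 1216G>T. Although that parent remains wrinkled, removing TPK2 or MGA1 from it destroys far more structure than either deletion would alone. The class's stock, however, has been sequenced and encodes full-length Rim15. Being MATα does not imply carrying the stop, and the need for a verified parent has already been met.

Students should therefore proceed with ordinary scoring. They should hide the strain labels, grade several colonies from each independent knockout against a common set of reference photographs, and compare the grades with those of the parent grown alongside. Any small reduction in complexity associated with MATα applies to both sides of this comparison. Their reports should give the strain, medium and colony age, and attribute a reproducible difference to the deletion.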